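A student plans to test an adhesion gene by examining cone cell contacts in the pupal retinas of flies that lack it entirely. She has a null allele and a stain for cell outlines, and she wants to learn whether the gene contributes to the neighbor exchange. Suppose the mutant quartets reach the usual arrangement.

**Would this exclude a role?**

No. Roughest mutants also appear to complete this exchange, yet loss from only the two surrounding pigment cells disrupts most clusters.

**What should she do next?**

She should make marked mutant clones and classify clusters by whether neither, one or both cells are mutant in the contact-losing, contact-gaining and pigment pairs. Pooling classes would dilute defects.

**Which comparison decides it?**

After neighboring wild-type clusters finish, she compares each mixed class's defective fraction with that of clusters mutant in all six cells. Wherever it is higher, she reports an effect masked by uniform loss.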